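Anyone screening lactoferrin digests for antibacterial activity might expect heat to be a safe way of stopping digestion, since this milk protein's best-known peptide tolerates it. Nevertheless, the heated digest can be far weaker, possibly because other active fragments unfold or aggregate.

Cell biologists heat serum just as routinely. Cultures grown in it still secrete the signalling protein Wnt3a, but less travels with its serum carrier, afamin, which heat probably damages. In both cases, one component's persistence says little about its companions.

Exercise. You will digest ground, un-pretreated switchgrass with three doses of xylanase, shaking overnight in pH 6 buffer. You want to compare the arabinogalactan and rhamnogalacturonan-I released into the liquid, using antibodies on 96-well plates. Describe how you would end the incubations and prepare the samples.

Solution. Boiling is tempting because sugar chains, like the famous peptide, seem robust. But these glycans probably have protein partners, as Wnt3a does, and may precipitate with them. Whatever the mechanism, five minutes at 95 °C can remove much of their antibody signal from un-pretreated grass liquid, so you would underestimate release.

Chill on ice for five minutes, centrifuge at 4,000 × g for 15 minutes at 4 °C, and pass through low-binding 0.2 µm filters. Snap-freeze aliquots and keep them at −80 °C. Because the enzyme remains intact, thaw on ice immediately before coating, using a common dilution. Include no-enzyme controls, both heated and unheated, and adopt heating only for antibody groups where the two match within replicate variation.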